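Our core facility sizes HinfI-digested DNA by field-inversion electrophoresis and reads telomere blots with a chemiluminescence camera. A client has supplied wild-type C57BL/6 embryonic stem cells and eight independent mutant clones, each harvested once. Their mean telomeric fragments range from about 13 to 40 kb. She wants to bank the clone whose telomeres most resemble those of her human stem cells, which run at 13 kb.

Subtract each species' subtelomeric length before choosing a clone. HinfI leaves around 10 kb of it on mouse ends but just a few kilobases on human ends, so the 13 kb clone probably has far less repeat DNA than the client wants.

The amount to subtract follows from how the image forms. Migration depends on the whole fragment, making the mean size M = S + T for subtelomere S and repeat tract T. Light comes from probe on the repeats alone. With equal numbers of ends per lane and an unsaturated camera, T = kI, where I is total light. Hence M = S + kI. Clones sharing a background share S, so they supply the points for a line whose intercept is S.

1. Quantify the mouse digests with a fluorometer and run equal masses together. Run the shorter clones on constant-field 0.7% agarose too, because pulsed separations can miss fragments below roughly 5 kb.

2. Denature, blot, probe and subtract background. With brightness ODᵢ at size Lᵢ, take I = ΣODᵢ and M = ΣODᵢ/Σ(ODᵢ/Lᵢ).

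3. Regress M on I separately for each gel. If the plots curve or the intercepts disagree, look for unequal loading or interstitial repeats.

4. List M − S, its uncertainty and M for every clone. Choose against the human repeat length, obtained by sequencing or with its own offset.

5. Confirm the choice by quantitative FISH on a mixed slide, recognizing each species by centromere position.

For clones near the intercept, the error rivals the answer, so use nanopore reads of undigested DNA ligated to an overhang-complementary adapter. Measure from adapter to subtelomere, accept reads in descending length until they become shorter than the running median tract, and give that median and the share below 3 kb.

S is an average for this strain and enzyme, and cannot correct individual chromosome ends.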